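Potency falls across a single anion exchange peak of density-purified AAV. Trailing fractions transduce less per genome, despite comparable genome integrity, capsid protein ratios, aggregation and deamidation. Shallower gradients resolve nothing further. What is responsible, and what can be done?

The likeliest explanation is a subpopulation of full capsids with the VP1 N terminus prematurely exposed. Its unique region is negatively charged, so they elute later, yet they carry intact genomes and band with normal fulls in CsCl. They may be unable to deploy VP1 properly during entry, though exposure itself isn't certain to cause the lower potency.

Second is damage during the run, since trailing particles spend longer bound at high pH. Third is chemistry you haven't resolved, such as phosphorylation, oxidation or DNA stuck to the outside. External vector DNA could both increase retention and inflate the genome titer. Also confirm that deamidation was measured by site with coverage of the VP1 unique region, because an average can hide a change there.

The quickest discriminator is to reinject early and late fractions separately, alongside starting material held in running buffer for the same time. If each keeps its position and potency, the populations are stable and probably predate the run. If early material generates a new weak tail, the process is creating it, and the hold control separates buffer from column effects. Retiter after nuclease treatment, and compare potency in matched buffer over several doses. Then use a native dot blot for the exposed VP1 unique region, with capsids heated at 60°C for 15 minutes as the positive control, followed by broader peptide mapping if that is negative.

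For process damage, lower the pH toward 8.5, include at least 2 mM MgCl2, shorten contact time and collect into neutralizing buffer. For external DNA, add a nuclease step before loading. For preexisting variants, compare earlier harvests and medium versus lysate, and minimize holds and freeze-thaw cycles.

I would stop flattening the gradient and change selectivity with magnesium. For AAV8 on a Q monolith at pH 9, 10 mM MgCl2 in both buffers can resolve these particles as a late peak you can exclude, whereas without magnesium they largely overlap the main peak. Dilute the load without magnesium to keep conductivity low. The usual 2 mM may or may not suffice, so compare 2, 5 and 10 mM for your serotype and column.

If they still overlap, set the trailing cut by potency per genome and total transducing units recovered, as discarding the tail costs less activity than its genome count suggests. If that loss is unacceptable, screen cation exchange or hydrophobic interaction for different selectivity.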